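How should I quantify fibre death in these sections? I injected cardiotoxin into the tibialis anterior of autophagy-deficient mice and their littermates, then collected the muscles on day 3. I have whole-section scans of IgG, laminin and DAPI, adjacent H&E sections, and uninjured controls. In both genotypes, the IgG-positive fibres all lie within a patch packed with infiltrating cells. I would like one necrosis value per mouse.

Most people would start by counting IgG-positive fibres as necrotic, and here that is right. The count misleads when uptake extends into fibres with normal size and shape, peripheral nuclei and no surrounding infiltrate, as can happen with reduced autophagy. Those fibres may be leaky survivors and need checking at a later time point. Your positive fibres all sit inside the infiltrated lesion in both genotypes, so go ahead. Set thresholds from each genotype's uninjured controls, count blind, and report 100 × IgG-positive fibres / all fibres in the section.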